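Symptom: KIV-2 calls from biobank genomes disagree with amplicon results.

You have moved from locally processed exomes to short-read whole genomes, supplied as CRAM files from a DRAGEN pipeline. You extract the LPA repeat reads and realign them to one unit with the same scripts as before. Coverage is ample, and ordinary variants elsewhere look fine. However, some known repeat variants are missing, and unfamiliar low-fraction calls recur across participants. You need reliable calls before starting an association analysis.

These calls come from two successive alignments. The first distributes reads between KIV-2 and nearly identical kringles, and the second stacks the extracted reads on one unit. Unchanged scripts therefore receive different reads when the first pipeline changes. Raising the calling threshold cannot bring back the missing ones and sacrifices real low-fraction variants.

To fix this, decode each complete CRAM with its original reference, group by read name, and write paired FASTQ. Remap all reads to the whole genome using the aligner, version, options, and reference you validated. Do not remap just the extracted slice, because it already reflects the provider's choices. Then repeat strict, subtype-matched extraction with multimappers retained, realign, and call.

Evidence on individual pipelines is sparse, so confirm the cause by running a subset both ways. Score each route against amplicons using F1 = 2TP/(2TP + FP + FN), separately by subtype, rather than assuming exome accuracy carries over. If KIV-2B variants at exon 1 positions 14, 41, and 86 still appear in nearly everyone, suspect misassigned reads and recheck the extraction regions.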